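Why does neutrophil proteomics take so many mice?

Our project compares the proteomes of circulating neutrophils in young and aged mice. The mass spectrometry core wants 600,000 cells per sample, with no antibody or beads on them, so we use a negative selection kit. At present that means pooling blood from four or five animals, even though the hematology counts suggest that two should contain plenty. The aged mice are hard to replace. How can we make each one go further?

Most people would first try AMD3100 to push more neutrophils into the blood. That changes the population whose proteome you want, and it does nothing about a likely source of loss. Many mouse neutrophils carry bound platelets and are probably thrown out with them during selection. Slow spins will not separate the two.

If a CD41 and Ly6G stain of whole blood shows frequent aggregates, pilot platelet depletion under an approved protocol. Administer depleting anti-GPIbα by vein at around 2 µg/g, then bleed terminally several hours to a day later, confirming that CD41-positive platelets are down by more than 90%. The animals will bleed readily, so move them carefully.

You might obtain two or three times as many cells, but that estimate is uncertain, and an unchanged proteome is not guaranteed. At both ages, compare against isotype controls for recovery (purified divided by starting neutrophils), purity, viability, CD62L and CD11b. If recovery improves without activation, treat both age groups identically. Leave the donors untreated if platelet-neutrophil complexes are part of your aging question.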